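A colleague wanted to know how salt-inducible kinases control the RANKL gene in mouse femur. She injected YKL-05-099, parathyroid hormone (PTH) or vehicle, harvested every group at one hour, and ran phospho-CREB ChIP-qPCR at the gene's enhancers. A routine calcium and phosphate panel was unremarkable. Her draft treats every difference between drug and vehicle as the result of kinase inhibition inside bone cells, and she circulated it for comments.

The draft needs serum hormone measurements before it can make that claim. YKL-05-099 can raise PTH even while calcium and phosphate look normal, and at kidney enhancers it can produce a phospho-CREB response as large as the hormone's. Her drug group may effectively be a second PTH group. Not every laboratory sees this rise, and kidney effect sizes cannot be assumed for femur, so she should test it herself.

She should follow PTH and the gene's other hormonal regulators from half an hour to a day, covering hours one to three. She should then add structurally unrelated SK-124 with its own vehicle, since it can recruit CRTC2 in kidney while leaving PTH and phospho-CREB alone. CRTC2 ChIP must show that it worked in bone before any negative result counts.

An effect of both compounds probably reflects their target. An effect seen only with PTH and a compound that raises it is probably hormonal, and should vanish when PTH is blocked. Finally, each treatment needs its own time course, because the phospho-CREB peak varies with tissue and assay.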